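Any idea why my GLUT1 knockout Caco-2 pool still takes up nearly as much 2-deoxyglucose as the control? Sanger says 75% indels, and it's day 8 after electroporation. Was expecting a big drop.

My best bet is that the pool retains plenty of transport capacity, through both remaining GLUT1 and other transporters. A 75% indel score includes in-frame edits, and Caco-2 cells are aneuploid. Even if every indel were disruptive, three independently edited copies would leave only about 40% of cells fully null.

1. Too much GLUT1 may remain. Check the frameshift fraction in your Sanger analysis, then measure protein. Cells with an intact allele can compensate and outgrow the nulls, and existing protein may linger in slowly dividing cultures. Retest around day 14, and sort negative cells or re-edit with two or three guides if needed. Avoid boiling western samples, because GLUT1 aggregates.

2. GLUT3 may be carrying the load. Caco-2 cells can express it substantially, so check by qPCR or blot. Its balance with GLUT1 may vary by stock and may or may not shift after editing, so measure both in control and edited cells beside an expressing line. If GLUT3 is abundant, a large drop may require knocking it down too. SGLT1 is an unlikely explanation, as it transports 2-deoxyglucose poorly.

3. The assay may be insensitive to transport. With long incubations, accumulation plateaus or becomes limited by hexokinase. Try 2, 5, 10 and 20 minutes in glucose-free buffer, using about 0.1 mM 2-deoxyglucose for a tracer assay or up to 1 mM for a luminescent kit. Work in the linear range, match confluence and normalise to protein.

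The quickest way to separate these is one uptake plate with control and edited cells, each given vehicle, the GLUT1 inhibitor BAY-876 at about 50 to 100 nM, or cytochalasin B at 20 µM. If BAY-876 strongly reduces uptake in the pool, functional GLUT1 remains. If it does little but cytochalasin B works, another GLUT is responsible. If neither works, suspect background or inadequate washing. The inhibited control also estimates the drop that a complete knockout could give.

Freeze some pool now, before its composition shifts. If enrichment fails, isolate several clones and confirm that each lacks the protein.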